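Blood spun at 300 g leaves plasma full of platelets, which inflate measurements of a lipid they carry, sphingosine 1-phosphate. Ten minutes at 1,000–2,000 g removes most of them. Spin harder and longer, and the reading creeps up again, possibly through release from compressed red cells. In general, the force that solves one problem can create another.

**Exercise**

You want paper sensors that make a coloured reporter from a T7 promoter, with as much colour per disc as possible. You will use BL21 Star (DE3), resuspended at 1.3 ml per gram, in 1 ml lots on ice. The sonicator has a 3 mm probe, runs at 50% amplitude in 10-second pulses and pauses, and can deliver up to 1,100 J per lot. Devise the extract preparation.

**Solution**

The open choice is how hard to process, and the maximum is tempting. But benefits level off while side effects can keep growing. Breaking cells is the counterpart of removing platelets, and harsh lysis may, like harsh spinning, release unwanted material. Whatever the mechanism, the top setting gives less active extract, and pale discs could be mistaken for poor sensor design.

Blood cannot tell us the right dose or the aftercare. For this extract they must be chosen as a pair.

Deliver about 540 J/ml, add DTT to 3 mM, clarify at 12,000 × g for 10 minutes at 4°C, and freeze. BL21 Star needs no run-off incubation at that energy. For any lot taken to around 1,070 J/ml, the rule reverses, even with a T7 reporter: keep its supernatant at 37°C for an hour and spin again before freezing. Store such lots separately, since they may regain only part of their activity.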